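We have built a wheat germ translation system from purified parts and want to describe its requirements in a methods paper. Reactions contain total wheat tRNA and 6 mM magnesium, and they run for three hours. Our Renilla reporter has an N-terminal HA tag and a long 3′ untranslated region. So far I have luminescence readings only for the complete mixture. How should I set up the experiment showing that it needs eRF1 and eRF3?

Your long incubation, complete tRNA pool and fairly high magnesium could all favor miscoding at the stop codon. With no release factors competing, ribosomes may continue into the untranslated region and make a longer luciferase that still emits light. Activity could barely fall, so make protein size your primary result.

1. Find the next in-frame stop and the end of the transcript. Multiply the added codons by 0.11 kDa and pick a gel that separates those products from normal Renilla.

2. Assemble complete reactions, reactions without both release factors, and reactions without an elongation factor, which define failed synthesis. Assay each by luminescence and HA blot.

3. Plot activity on a linear scale. If a modest drop matters, obtain the standard deviation from a pilot and use about 16 × (standard deviation / difference)² independent reactions per condition, for 80% power at 5% significance.

4. Examine whole lanes for upward shifts, since several weak bands can look like poor yield. Some normal product may remain. Scale up if signals are faint, and remove any abundant tagged elongation factor that distorts migration.

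5. Digest a sample with RNase A. A surviving shift points to extra polypeptide, while a lost one points to attached tRNA. To detect the latter reliably, use a neutral-pH gel and a known stalling construct.

6. Test for contamination by blotting a reaction's worth of each cell-derived component for eRF1 and eRF3, with standards down to roughly one fiftieth of your usual dose.

7. Reproduce the shift with a second protein. Any later claim of factor independence requires an ordinary stop to show shifted products in that same mixture.

This advice rests on one human system, where extension was inferred and the active species was not identified. Results from other laboratories are inconsistent, so let your own blots and readings establish how wheat behaves.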